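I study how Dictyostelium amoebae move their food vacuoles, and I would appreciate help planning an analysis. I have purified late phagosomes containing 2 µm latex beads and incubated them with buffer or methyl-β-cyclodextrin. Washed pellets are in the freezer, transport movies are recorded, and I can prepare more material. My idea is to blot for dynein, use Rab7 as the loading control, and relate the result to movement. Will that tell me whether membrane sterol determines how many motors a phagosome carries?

The most important change is to load by bead number, because your treatment can strip the loading control. On isolated late phagosomes, cholesterol extraction can remove around half the Rab7 and flotillin while leaving dynein bound but less clustered. A normalized band reports the fraction of target retained divided by the fraction of reference retained. Unchanged dynein would therefore read 1/0.5 = 2, even as failing transport suggested that motors had gone.

Those proportions rest on macrophage blots, and other labs report mixed results, so establish them for your amoebae as follows.

1. Treat fresh aliquots with 0, 10, 20 and 30 mM cyclodextrin for 15 minutes at 22°C. Wash them and confirm sterol removal with filipin.

2. Match the washed samples by optical density at 600 nm against a bead standard curve. Blot within the linear range, and plot dynein and Rab7 separately against dose. Accept a reference protein only if its signal per bead holds steady.

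3. Immunostain for dynein and trace confocal intensity around at least 20 phagosomes per condition, with the labels hidden. The trace mean measures amount and should agree with your blot. A smaller standard deviation along the trace at the same mean suggests that clusters have spread out, although diffraction hides fine detail.

4. Score motile fraction and velocity. With an optical trap, compare time above half-maximal load at matched stall forces. Poor motor teamwork gives fewer movers and shorter stalls, with normal speed in those still moving. Treat dynein-coated beads alongside to exclude direct inhibition.

5. Before blaming dispersal, separate it from Rab7 loss, since cyclodextrin causes both. Try a cluster-dispersing agent such as purified lipophosphoglycan, verify that sterol, Rab7 and dynein all remain, and repeat the transport measurements.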